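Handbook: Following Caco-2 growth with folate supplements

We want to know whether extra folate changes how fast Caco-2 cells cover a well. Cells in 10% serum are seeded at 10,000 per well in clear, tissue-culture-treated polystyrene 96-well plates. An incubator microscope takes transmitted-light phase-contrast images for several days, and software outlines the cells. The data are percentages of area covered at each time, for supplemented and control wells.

Phase-contrast images arise as light passes through the whole thickness of a cell, so cells are visible however closely they grip the floor. Gold nanocup sensors differ because they detect only material near the metal. There, a 100 µg/mL polyethyleneimine coat and 20,000 cells can strengthen the weak signal from lightly seeded bare gold, although results vary between laboratories and need checking locally. These plates are culture-treated polystyrene read by ordinary microscopy, so the usual procedure is right.

1. Seed 10,000 cells in uncoated wells. Caco-2 attaches well to this plastic in serum, and light seeding leaves room to observe growth.
2. Distribute supplemented and control wells across the plate, so that position does not imitate a folate effect.
3. Image the same fields at regular intervals with fixed settings, which keeps frames comparable.
4. Inspect early and late outlines, because software can miss very flat cells.
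5. Divide cell area by field area and compare the curves across independent cultures, since wells from one flask share their history.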